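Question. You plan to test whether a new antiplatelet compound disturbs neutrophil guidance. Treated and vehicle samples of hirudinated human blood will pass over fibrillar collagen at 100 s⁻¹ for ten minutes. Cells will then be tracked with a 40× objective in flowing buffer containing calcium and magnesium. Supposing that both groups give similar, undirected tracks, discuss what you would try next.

Model answer. The design removes the raw material of an ongoing process before measuring a response to it. If the response needs that process to continue, the controls lose it too, leaving a treatment nothing to inhibit.

The process here is thrombus growth, which probably releases attractants that flow draws out into trails. Without blood, healthy neutrophils slow and lose their upstream bias, even with calcium and magnesium present. An active compound would thus appear inert, and a higher dose would not help.

I would repeat the experiment with whole blood flowing throughout, because finished thrombi are insufficient to guide the cells. I would stain the blood itself with 1 µM DiOC6 and 2 µg/mL Hoechst, allow ten minutes of growth, and record for twenty more at 100 s⁻¹. Vehicle cells must show an upstream preference and lie nearer to thrombi than matched random tracks. Only then would I judge the compound, using direction as well as speed, since platelet inhibition can abolish the first without altering the second.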